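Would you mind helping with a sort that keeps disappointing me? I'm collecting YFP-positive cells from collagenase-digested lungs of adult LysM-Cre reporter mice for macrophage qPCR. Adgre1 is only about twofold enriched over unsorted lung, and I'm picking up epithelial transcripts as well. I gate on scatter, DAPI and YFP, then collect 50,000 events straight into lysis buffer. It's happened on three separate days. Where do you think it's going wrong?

The likeliest problem is that YFP alone isn't a macrophage gate. LysM-Cre also labels many alveolar type II cells, which express Lyz2, along with neutrophils and monocytes. Check your existing cDNA for Sftpc and S100a8, then stain one digest for CD45, EpCAM and Ly6G. EpCAM-positive, CD45-negative YFP singlets would confirm epithelial labeling, while double-positive events suggest doublets.

For the next sort, I'd do the following.

1. Filter at 40 µm, keep cells cold in buffer with 2% serum and 2 mM EDTA, and block Fc receptors.
2. Gate live singlets that are CD45-positive, EpCAM-negative and Ly6G-negative, then take CD64 and MerTK double-positive cells.
3. Separate alveolar macrophages (high Siglec-F and CD11c) from interstitial macrophages (CD11b-positive, Siglec-F-negative).
4. Set YFP against a reporter-negative lung, because alveolar macrophages are strongly autofluorescent.
5. Use a 100 µm nozzle in purity mode, and reanalyze a small sample sorted into buffer, aiming for 95% purity before collecting into lysis buffer.

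Judge enrichment with Mertk and Siglecf as well, since alveolar macrophages express only moderate Adgre1. A trace of Sftpc can persist from ambient RNA. If you only need alveolar macrophages, lavage usually gives over 90% purity from healthy mice without sorting.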